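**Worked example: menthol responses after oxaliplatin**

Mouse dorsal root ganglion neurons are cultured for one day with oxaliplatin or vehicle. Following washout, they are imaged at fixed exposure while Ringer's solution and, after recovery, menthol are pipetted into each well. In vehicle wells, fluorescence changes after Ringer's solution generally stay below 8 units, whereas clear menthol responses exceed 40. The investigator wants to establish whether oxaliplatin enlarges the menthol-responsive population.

The gap between 8 and 40 units allows a noise ceiling to be fixed in advance, say at 15 for this microscope. For every well, compute the mean plus three standard deviations of all the Ringer's responses. Keep that value as the menthol cutoff if it is below 15, and otherwise use 15.

The ceiling matters because oxaliplatin can make neurons respond to pipetting itself. Suppose one neuron in five gave a 50-unit response to Ringer's solution and the rest gave roughly zero. The mean would be 10, the standard deviation 20, and the unrestricted cutoff 70. A convincing 60-unit menthol response would be scored as negative.

Next, tabulate neurons whose Ringer's response exceeds 15. These mechanically sensitive cells would also vanish under a cutoff of 70. Because they can contribute to the menthol count, repeat the comparison without them, noting that the remainder is a selected population, and check specificity with a TRPM8 antagonist.

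This rule is not known to be optimal. Try ceilings of 12 and 20, and inspect noisy wells for false positives.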